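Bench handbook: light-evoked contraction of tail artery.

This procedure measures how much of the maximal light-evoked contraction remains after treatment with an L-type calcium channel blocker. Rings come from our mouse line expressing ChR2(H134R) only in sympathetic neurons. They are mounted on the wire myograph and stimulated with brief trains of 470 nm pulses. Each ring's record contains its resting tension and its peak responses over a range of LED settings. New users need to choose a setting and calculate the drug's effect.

Choosing maximal light normally risks hiding block when smooth muscle carries ChR2, which apparently admits calcium directly. Those preparations need an intensity at which nifedipine abolishes contraction. Here only nerves carry ChR2, so the muscle has no such bypass.

1. Use light just sufficient for a maximal response, because this recruits the nerves consistently.
2. Repeat identical trains after drug or vehicle, so that rundown is accounted for.
3. Report treated force divided by control force. Do not dim the light to remove residual contraction, because transmitters also act independently of L-type channels.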